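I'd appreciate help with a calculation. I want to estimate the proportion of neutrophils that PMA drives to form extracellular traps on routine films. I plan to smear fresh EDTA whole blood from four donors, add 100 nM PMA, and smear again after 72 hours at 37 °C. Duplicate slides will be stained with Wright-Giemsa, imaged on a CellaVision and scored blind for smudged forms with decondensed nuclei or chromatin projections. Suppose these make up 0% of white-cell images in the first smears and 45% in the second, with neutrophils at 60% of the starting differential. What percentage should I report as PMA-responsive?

Neutrophils survive only about a day in warm blood, and PMA normally induces traps within two to four hours. After 72 hours at 37 °C in EDTA, most will have died and may smudge with or without PMA. EDTA also binds the divalent cations that support normal activation.

You therefore can't report any percentage as PMA-responsive. The tempting calculation, 45/60 = 75%, counts decayed cells, including other leukocytes, as responders, and your fresh smear doesn't control for ageing.

Instead, incubate heparinised blood or isolated neutrophils for three to four hours with PMA or vehicle. Report the difference in NET-like forms per 100 neutrophils, confirming traps by DNA and myeloperoxidase co-staining.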